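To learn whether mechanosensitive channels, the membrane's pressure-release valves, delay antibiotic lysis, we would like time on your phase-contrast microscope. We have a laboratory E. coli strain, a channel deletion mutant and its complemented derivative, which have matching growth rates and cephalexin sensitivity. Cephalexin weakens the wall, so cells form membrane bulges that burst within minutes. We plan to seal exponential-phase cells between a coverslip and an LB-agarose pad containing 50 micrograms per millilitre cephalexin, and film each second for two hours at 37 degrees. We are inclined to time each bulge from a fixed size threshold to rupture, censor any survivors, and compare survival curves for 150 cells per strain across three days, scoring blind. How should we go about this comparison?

Bulges that last a few minutes will span a hundred or more frames, so timing errors of a second or two amount to about one percent. Mechanosensitive channels open within milliseconds, and water crosses the membrane within seconds, leaving plenty of time for any pressure relief to affect survival. Starting the clock at a fixed size would miss bulges that burst earlier, but initial swelling generally takes seconds, against lifetimes of minutes, so we should lose few.

Drying would be troublesome, because a rising external osmolarity would relieve the very pressure we are studying. However, the pad is sealed. Even a one percent water loss would add only about four milliosmoles per litre to LB, against an internal excess of roughly a hundred or more, and all three strains would experience it.

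Sealing does raise the question of oxygen. A pad around a millimetre thick holds about 0.2 nanomoles beneath each square millimetre. A few hundred well-separated cells in that area, each using roughly ten femtomoles an hour, would consume a few percent of it hourly. Elongation raises that demand severalfold, but lysis soon cuts it, and matched growth rates make a strain-specific shortage unlikely. The antibiotic supply is safe too, since the pad's volume exceeds that of the cells many thousandfold.

As for numbers, 150 cells per strain, mostly followed to rupture, give a standard error of about 0.12 on the log hazard ratio. We could therefore reliably detect a difference of around forty percent in rupture rate, with the three days showing whether it repeats. Censoring handles late bulges, while matched drug sensitivity and the complemented strain let us attribute a difference to the channels.

We are fairly confident that none of these effects is large enough to mislead us, so we should go ahead as planned, scoring blind and comparing the survival curves within each day. Shorter bulge lifetimes in the mutant, restored by complementation, would indicate that the channels delay lysis.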